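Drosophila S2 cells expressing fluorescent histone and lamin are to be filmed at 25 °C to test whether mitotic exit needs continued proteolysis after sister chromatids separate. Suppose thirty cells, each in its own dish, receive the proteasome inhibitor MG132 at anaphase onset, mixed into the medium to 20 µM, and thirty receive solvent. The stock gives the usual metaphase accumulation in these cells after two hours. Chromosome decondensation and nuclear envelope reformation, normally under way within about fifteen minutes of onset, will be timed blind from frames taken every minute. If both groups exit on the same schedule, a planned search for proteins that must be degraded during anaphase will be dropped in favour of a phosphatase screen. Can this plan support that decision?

The result that would redirect the project is a lack of difference, so I need to know whether exit could look normal even if it required proteolysis.

Thirty independent dishes per group, scored blind every minute, should reveal a delay of several minutes unless timing is very variable. Solvent and mixing are covered by controls handled the same way. The fluorescent histone and lamin could alter exit, but they are in both groups. MG132 also inhibits calpains and cathepsins, and can deplete free ubiquitin, but those effects would mainly complicate my reading of a delay.

What about the time the drug takes to work? Mixing gives me 20 µM in the medium, but it still has to enter the cell and inhibit enough proteasomes to stabilise their substrates. Metaphase accumulation after two hours shows that the stock is active. I would see that whether inhibition took two minutes or thirty. My whole window is about fifteen minutes, and the relevant degradation could finish in the first few, with the anaphase-promoting complex already active. Even partial inhibition might leave enough capacity to clear a critical protein. Identical schedules could therefore mean that the drug arrived too late, and more cells would not resolve that.

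I can't simply add it much earlier, because blocking securin destruction would prevent separation. I need evidence of inhibition within anaphase itself, from a fluorescent substrate normally degraded in that window, in a separate channel and under identical dosing.

As it stands, the plan cannot justify dropping the search. I will first check that MG132 added at onset stops that reporter's decline within the first few minutes. If it does and exit stays on schedule, I will move to the phosphatase screen. If degradation continues, the timing result is uninformative and the search stays.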